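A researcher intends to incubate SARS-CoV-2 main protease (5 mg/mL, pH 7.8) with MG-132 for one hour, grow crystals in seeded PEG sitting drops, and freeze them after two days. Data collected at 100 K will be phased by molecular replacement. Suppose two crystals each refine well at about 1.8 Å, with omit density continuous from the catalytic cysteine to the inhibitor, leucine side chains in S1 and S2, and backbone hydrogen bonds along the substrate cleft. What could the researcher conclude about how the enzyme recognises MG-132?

Continuous density between Cys145 and the inhibitor indicates a covalent bond, as expected when the thiol attacks an aldehyde to form a hemithioacetal. Molecular replacement can bias maps towards the model, but that is an implausible explanation here, since the density appears with the inhibitor omitted and recurs in two crystals. At 1.8 Å, well-ordered side chains and hydrogen-bonding partners can be placed confidently.

The leucine in S2 matches that pocket's hydrophobic character and usual substrate preference. S1 normally receives glutamine, so finding leucine there shows that it tolerates a nonpolar residue, although leucine cannot make glutamine's hydrogen bond to His163. The backbone contacts align the peptide as they would a substrate, placing the aldehyde beside the nucleophile.

The researcher can conclude that the protease recognises MG-132 as a substrate mimic, holding it through backbone hydrogen bonds along the cleft, accommodating its P1 and P2 leucines in S1 and S2, and anchoring it covalently at Cys145 so that the active site is blocked.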